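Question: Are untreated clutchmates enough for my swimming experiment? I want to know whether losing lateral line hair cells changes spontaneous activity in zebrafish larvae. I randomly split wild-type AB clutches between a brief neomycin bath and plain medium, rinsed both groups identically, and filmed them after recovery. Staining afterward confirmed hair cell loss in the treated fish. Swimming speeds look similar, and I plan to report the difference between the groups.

Best answer: Yes, go ahead with that comparison.

Untreated siblings become misleading when they carry an ablation tool that does harm before it is switched on. For example, worms expressing miniSOG in touch neurons can crawl poorly even in darkness. Lit and unlit siblings may then agree because both are impaired. Not every lab sees this, so anyone using such a line should compare unlit carriers with transgene-free animals, using undisturbed hermaphrodites on food.

Your fish are wild type, and the damaging agent arrives only with the bath. The controls never encountered it, so they already supply the normal baseline. There is no carrier effect for an additional group to uncover.

Calculate mean treated speed minus mean untreated speed, with a confidence interval that accounts for dish, clutch, and day. If the interval excludes a change large enough to matter, report that the treatment removed hair cells without appreciably changing spontaneous speed under your recording conditions. If it is wide, report the estimate as inconclusive and collect more clutches.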